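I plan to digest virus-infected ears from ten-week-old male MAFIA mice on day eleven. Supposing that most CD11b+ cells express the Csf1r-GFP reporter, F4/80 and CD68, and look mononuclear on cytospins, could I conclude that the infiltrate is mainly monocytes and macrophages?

**Best answer:** All your criteria borrow their specificity from other settings. A population absent from those settings may satisfy several together, so agreement can mislead. Rat fat stromal cells, for example, carry several accepted markers of myelin-forming cells before anyone tries to convert them.

In infected skin, Ly6G+ cells that probably aren't monocyte-derived can meet all four of your criteria. They also follow the monocytes and predominate in week two, so late sampling is no reassurance. You could be misnaming your largest population.

You could claim only "CD11b+ myeloid cells" with the features listed. To go further, stain Ly6C and Ly6G on CD11b+ singlets, using clone 1A8 because Gr-1 antibody sees both. Ideally, examine CX3CR1 reporter mice too. Write "predominantly monocytes/macrophages" only if most of the infiltrate is also Ly6G−.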